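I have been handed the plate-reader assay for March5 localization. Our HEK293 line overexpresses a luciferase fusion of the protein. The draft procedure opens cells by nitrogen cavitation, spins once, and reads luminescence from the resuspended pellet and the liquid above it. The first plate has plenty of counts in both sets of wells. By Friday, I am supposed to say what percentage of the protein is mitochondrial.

I should put NMS-873 in the cavitation buffer and replace the single spin with sequential ones. Tagged March5 can escape membranes in quantity once cells are open, even with four membrane-spanning helices. A luminometer will count that escaped protein just as a blot would, making my mitochondrial percentage too low.

The drug inhibits p97/VCP, the suspected extractor. I'll try 10 µM, keep everything on ice, and move fast. It stays out of the medium, where it would block real relocation. A matched batch gets solvent alone.

Once nuclei are gone, I'll collect a mitochondria-rich pellet at 3,000 × g and a peroxisome-rich pellet at 100,000 × g, checking the fractions with TOM20, PMP70 and LDH blots. Using equal cell equivalents, I'll divide soluble counts by soluble plus both pellet counts and confirm that the total matches the input.

Nobody has shown how much the drug itself helps. If my ratio doesn't fall, I'll vary the dose and the time the lysate sits. I also need images of unbroken cells before quoting a percentage.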